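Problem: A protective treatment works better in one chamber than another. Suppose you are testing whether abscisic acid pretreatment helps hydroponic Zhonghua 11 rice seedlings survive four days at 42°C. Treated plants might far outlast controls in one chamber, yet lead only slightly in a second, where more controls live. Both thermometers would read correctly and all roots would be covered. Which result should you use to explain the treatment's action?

Likely cause: The chambers may differ in humidity. These seedlings survive prolonged heat better in saturated air than at 65%, because shoot dehydration contributes to death even when roots are covered. Humid air narrows a water-conserving mutant's advantage, and a treatment that closes stomata could behave similarly. Matching thermometers does not match drying.

Fix: Run treated and control seedlings together at 65% relative humidity and also at 100%. Replenish the solution daily, log leaf and solution temperatures, and score after ten days of recovery. If both groups approach full survival in humid air, extend the heating, since any mild exposure compresses differences.

Collect leaves at intervals through 36 hours. Record fresh weight, turgid weight after soaking overnight, and dry weight. Calculate relative water content as 100 × (fresh − dry)/(turgid − dry).

Interpretation: If treated leaves stay wetter at 65% and the survival benefit shrinks at saturation, attribute part of the protection to water retention. If a benefit persists at saturation with similar leaf water and temperature, pursue other protective mechanisms for that portion.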